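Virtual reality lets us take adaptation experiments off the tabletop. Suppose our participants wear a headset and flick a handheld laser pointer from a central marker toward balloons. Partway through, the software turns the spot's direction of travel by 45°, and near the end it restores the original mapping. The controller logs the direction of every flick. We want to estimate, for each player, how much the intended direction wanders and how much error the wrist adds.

Although the equipment is new, a sudden rotation still loads the fast learning state, whose noise seems to increase with its size. Assume unchanging variances and you will blame the wrist for variation in the plan, even with a convincing average fit.

Write flick direction as slow state plus fast state plus execution noise. Then set the planning covariance to diag(s², s² + κ²x_f²), with x_f the fast state. That κ term is the essential change. Estimate each player's parameters from a Kalman-filter likelihood, using the expected value of x_f² and allowing execution errors to drive learning.

Now challenge the result, because the evidence is limited and comes from reaching. Fit two competitors without κ, one with constant execution variance and another adding λ² times the previous squared error. Look beyond AIC, whose margins tend to be narrow. Remove each player's noise-free curve, calculate lag-one autocovariance over moving stretches of about 21 flicks, and average. Do likewise for each model's simulations. Extra planning noise makes neighboring flicks deviate together during early learning, whereas extra execution noise makes them alternate.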